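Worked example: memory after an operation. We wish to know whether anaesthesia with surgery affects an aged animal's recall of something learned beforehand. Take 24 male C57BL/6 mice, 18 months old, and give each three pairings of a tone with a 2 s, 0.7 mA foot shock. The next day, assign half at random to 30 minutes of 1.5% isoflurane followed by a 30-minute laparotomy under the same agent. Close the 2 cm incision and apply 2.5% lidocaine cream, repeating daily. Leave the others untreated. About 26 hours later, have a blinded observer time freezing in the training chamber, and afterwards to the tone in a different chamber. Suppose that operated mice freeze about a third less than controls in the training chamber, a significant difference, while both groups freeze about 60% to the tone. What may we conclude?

Let's start with the order of events. We trained all the mice before randomising them, so the groups should have learned equally well and felt the shocks equally. With a day between training and surgery, the initial hours of consolidation were also over. Any difference beyond chance therefore arose from what happened afterwards.

Now, freezing is only an absence of movement, so we should ask whether a sore or groggy mouse would score differently with its memory intact. Isoflurane is largely exhaled within hours, leaving little sedation at 26 hours. Wound pain may well persist, since lidocaine cream gives only brief, superficial relief. But pain and sickness after laparotomy usually make mice move less, which would raise apparent freezing and tend to hide our deficit. To explain the result, we would need enough restlessness to remove a third of the freezing, and that should also disrupt freezing to the tone. Yet the same operated mice hold still for about 60% of that test, just as controls do.

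Could the tone test be too saturated to reveal such a problem? At 60% there is room to move in either direction, so a ceiling is unlikely. A tone might override mild discomfort better than a chamber does, but we would need a large, selective effect running against the usual postoperative inactivity. That is a strained explanation.

So we may conclude that anaesthesia with laparotomy impaired recall of previously learned contextual fear in these aged male mice about a day later, with no detectable loss of tone-cued recall. The pattern fits disturbed hippocampus-dependent memory with the amygdala-dependent tone association spared. Our conclusion applies to the procedure as a whole, which is what we asked about. It does not separate anaesthetic from surgical effects, or tell us whether the memory is lost or temporarily harder to retrieve.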